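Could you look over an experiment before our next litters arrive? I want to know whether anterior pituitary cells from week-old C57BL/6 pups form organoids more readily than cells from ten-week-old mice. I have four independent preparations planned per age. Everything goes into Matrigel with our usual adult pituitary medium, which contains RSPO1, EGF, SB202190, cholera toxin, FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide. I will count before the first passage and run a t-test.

Your pups' cells are going into a recipe optimized for adults. That rich mixture suppresses neonatal outgrowth, so a difference of tens of times can look like none.

Make a second medium from the same supplemented serum-free DMEM/F12 base, adding only RSPO1, EGF, SB202190 and cholera toxin at your current doses. Keep all four, since neonatal formation depends on each. Divide every preparation from both ages between the two media, seed 10,000 cells per dome, and feed and count on one schedule.

Make the age contrast in reduced medium your main result. Replace the t-test with a two-way model containing age, medium and their interaction, with preparation as a random effect. Neonatal yield should climb sharply while adult yield holds, and any adult decline would inflate the ratio.

Stain each starting suspension for SOX2, then report organoids per seeded cell and per SOX2-positive cell. Confirm that the organoids are SOX2-positive and hormone-negative. The evidence for this recipe is limited, so let your paired cultures establish the size of the effect.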